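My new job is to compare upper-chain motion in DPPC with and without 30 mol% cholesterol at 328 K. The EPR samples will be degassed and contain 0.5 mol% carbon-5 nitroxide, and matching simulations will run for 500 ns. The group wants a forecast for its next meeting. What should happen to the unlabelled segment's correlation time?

Broadening from label collisions is the usual worry, but it should be slight at this dilution.

What I notice is that both handy guides to the answer are indirect. A tagged molecule need not respond like an untagged one, and a restriction in angle says nothing certain about speed. Following the nitroxide, I would probably forecast too long a time. Following the increased order through a cone model with constant diffusion, I would probably forecast too short a time.

My forecast rests on how simulated fluid DPPC behaves: much higher carbon-5 order, a host time ratio near one, and a probe roughly twice as slow. There is no proven explanation, and other labs get mixed results, so I will present it as something to verify.

For that, I will track the cross product of the C–H bonds at sn-2 carbon 5, and that of the probe's N–C bonds. Each second-rank correlation curve gets its own two-exponential fit with a plateau, giving separate order and time values at each composition.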